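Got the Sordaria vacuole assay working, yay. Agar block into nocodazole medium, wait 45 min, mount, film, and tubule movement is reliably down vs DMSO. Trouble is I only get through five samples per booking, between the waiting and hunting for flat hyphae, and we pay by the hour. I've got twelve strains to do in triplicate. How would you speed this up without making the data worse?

Move the waiting off the microscope and stagger the treatments. Start the first block 45 minutes before your booking, then another every eight minutes or so, each in its own well. Mount the next sample while the current one films. That gives you about seven an hour with identical exposure times. Leave a gap every few samples for catching up.

To cut the hunting, grow the colonies on a thin layer of agar, cut from just behind the margin, and invert the block onto a large coverslip in its own treatment solution. Find flat hyphae in low-power brightfield, save several positions, then film them with fixed settings. Growing on cellophane can give flatter hyphae still, but check that peeling doesn't disturb the tubules.

With DMSO controls you have 72 samples, or roughly ten to twelve hours. Keep each strain beside its control, include wild type every session, shuffle the order, and run the replicates from separate cultures on different days. Stagger inoculations too, so slow strains are ready on time.

If mounting becomes the bottleneck, try a multiwell coverglass chamber, or borrow a colleague to mount while you film. I'd keep the 45 minutes, since it works and now costs nothing. Rehearse the schedule once on a free bench microscope before paying for it.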